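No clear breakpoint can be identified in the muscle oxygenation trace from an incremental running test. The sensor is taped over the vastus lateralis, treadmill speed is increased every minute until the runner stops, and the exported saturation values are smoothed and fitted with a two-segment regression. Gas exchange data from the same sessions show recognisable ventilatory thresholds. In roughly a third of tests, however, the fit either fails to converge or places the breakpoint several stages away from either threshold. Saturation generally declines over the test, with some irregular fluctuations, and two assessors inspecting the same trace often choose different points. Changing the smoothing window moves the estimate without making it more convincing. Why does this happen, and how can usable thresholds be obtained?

Most likely, many of these traces do not contain one sharp breakpoint. Saturation often falls gradually, steepens and then plateaus, so a two-segment model lands on either bend or between them. One-minute stages blur the transitions further. Sensitivity to smoothing and disagreement between assessors both fit this explanation.

The next candidates are movement artefact and overlying fat. Inspect the raw traces from failed tests. Abrupt jumps in both saturation and total haemoglobin suggest movement or light leakage, so add an opaque elastic wrap. A small overall decline suggests fat is diluting the signal, which can happen even in lean runners. Plot each runner's decline against fat thickness under the sensor, and if small declines and failed fits go with thicker fat, try a leaner site such as gastrocnemius. A large, clean, curved decline points to the model.

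For existing data, remove warm-up, walking and recovery, reject spikes and average into five-second bins. Compare a straight line, a smooth curve, and two- and three-segment fits, using a grid search over breakpoints to avoid convergence failures. Accept a breakpoint only if the segmented model clearly wins on BIC and its confidence interval is within about one stage either side. Report the rest as indeterminate.

For new tests, pilot three-minute stages with 1 km/h increments, averaging the last 30 seconds of each. Some runners will still show no breakpoint, and for them you should use the ventilatory thresholds.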